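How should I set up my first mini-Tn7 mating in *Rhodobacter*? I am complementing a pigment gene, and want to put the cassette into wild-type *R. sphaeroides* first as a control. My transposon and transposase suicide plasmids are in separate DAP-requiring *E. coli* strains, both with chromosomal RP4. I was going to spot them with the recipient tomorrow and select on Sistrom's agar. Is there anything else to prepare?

Add a fourth strain, a DAP-requiring helper carrying pEVS104. It looks redundant alongside RP4 donors, but your three-strain mix can yield nothing in this host, and the helper improves recovery for unknown reasons.

With washed cultures at OD600 3, start with 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Mate with DAP, then select without it.

For substantially better recovery, first establish a pBBR1 plasmid expressing tnsABCD in the recipient, then cure it after insertion. Evidence is limited, so compare yields yourself.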